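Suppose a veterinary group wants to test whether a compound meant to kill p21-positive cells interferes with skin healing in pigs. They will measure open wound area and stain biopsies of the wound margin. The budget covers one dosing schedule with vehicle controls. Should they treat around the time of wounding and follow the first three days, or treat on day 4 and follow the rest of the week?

A gap between closure curves arises from cell clearance when target cells are present, the drug removes enough of them, and their work is still unfinished. Each condition sets part of the design.

Presence sets the earliest useful time, and p21 protein appears at pig wound edges in about 90 minutes. Unfinished work favors early treatment, since a late dose cannot alter closure that has already occurred. Removal must be measured, because failed killing and dispensable cells both give overlapping curves.

In young adult male p21-ATTAC mice, 2 mg/kg AP20187 given once, 3 hours before wounding, slows early closure in homozygotes but not significantly in heterozygotes. Day 3 treatment has no significant effect through day 6. In that line, poor dermal depletion is the cue to try homozygotes.

Laboratories differ in their results, and with pigs and another compound, a missed early window is a risk to check. Choose the early schedule, count dermal and epidermal p21-positive cells separately in dedicated wounds 24 hours after dosing, and compare closure with vehicle on days 1–3.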